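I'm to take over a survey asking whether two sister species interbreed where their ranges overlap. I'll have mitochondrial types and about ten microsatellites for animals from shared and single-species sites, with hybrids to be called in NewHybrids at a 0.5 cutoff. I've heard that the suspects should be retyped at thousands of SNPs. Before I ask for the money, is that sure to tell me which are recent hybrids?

Yes. Thousands of SNPs, typed in the suspects and in pure references of both species, separate pure animals from recent hybrids in either NewHybrids or Structure. Finding none would still leave older gene flow possible, so I'll word my conclusion around recent crossing.

The reason to go beyond the first output is that a few microsatellites can make pure animals look hybrid. The error can reach roughly one pure animal in ten, though that figure comes from a single panel and species pair. My own false rate decides whether I need the money, so I'll measure it first.

I'll take references from outside the overlap and generate pure, F1, F2 and backcross genotypes with the R package hybriddetective. These go through exactly the settings planned for the survey. The false rate is the number of simulated pure animals called hybrid divided by the number of pure animals simulated. I'll also count the simulated hybrids recovered, since a panel that misses many can't support a claim of isolation.

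Next I'll analyze the field animals in several sets, such as all sites together and each shared site with the references. Most calls can disappear when the set changes, so one run isn't enough.

I'll also run Structure with K = 2, including the single-species sites, and flag animals assigned at 0.9 or less to their mitochondrial species. It can make fewer false calls while missing more real hybrids, so insisting that both programs agree would throw some real ones away. Nor would agreement be proof, as Structure can show false admixture too, especially on a shared site alone. A mitochondrial mismatch by itself won't establish current interbreeding either.

If false calls are rare, simulated hybrids are found, and field calls far exceed the false rate across sets, I'll accept hybridization. If not, I'll try a stricter cutoff, list the suspects as putative, and order the SNPs.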